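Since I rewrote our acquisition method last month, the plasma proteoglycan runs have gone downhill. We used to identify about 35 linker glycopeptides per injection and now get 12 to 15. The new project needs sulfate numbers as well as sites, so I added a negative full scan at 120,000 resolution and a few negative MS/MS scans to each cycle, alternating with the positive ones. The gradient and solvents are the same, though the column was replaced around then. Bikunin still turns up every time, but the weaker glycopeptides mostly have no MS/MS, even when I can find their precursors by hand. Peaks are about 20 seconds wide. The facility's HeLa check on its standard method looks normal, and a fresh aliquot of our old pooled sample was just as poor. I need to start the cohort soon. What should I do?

Go back to positive-only acquisition, which can give you sulfate numbers as well as sites. The negative scans and polarity switches have most likely lengthened the cycle so much that weak precursors elute without being selected. Aim for cycles of two seconds or less.

Confirm by running your pool with the old and new methods back to back on the current column. If the old one returns about 35 identifications, you're ready. If both are poor, check peak shapes and fittings, then try another column, since HeLa can miss losses of hydrophilic glycopeptides.

Count sulfates from the intact precursor mass, because HCD strips them while loss in gentle nanospray appears limited. Check your source with bikunin, expecting roughly one sulfate per GalNAc near the linker. If forms 79.957 Da lighter exactly track heavier ones, soften the source and treat those counts as minimums. An inclusion list from your old identifications will help catch the weak glycopeptides.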